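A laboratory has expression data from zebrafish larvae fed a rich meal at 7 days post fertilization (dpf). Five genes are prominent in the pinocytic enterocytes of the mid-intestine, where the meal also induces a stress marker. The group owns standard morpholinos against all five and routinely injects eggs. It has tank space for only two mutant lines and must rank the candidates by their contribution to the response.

A ranking from injected eggs could discard the best candidate, because the oligo has largely worn off by 7 dpf. Instead, soak 6 dpf larvae in 20 µM ordinary morpholino for 24 hours, then throughout the meal challenge, alongside siblings in control oligo. These enterocytes drink in luminal fluid, and enough oligo reaches its target without a carrier. Score the marker and measure knockdown within that segment before ranking. Supporting evidence is limited and knockdown is partial, so confirm hits with a second oligo and treat negative candidates as unresolved.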